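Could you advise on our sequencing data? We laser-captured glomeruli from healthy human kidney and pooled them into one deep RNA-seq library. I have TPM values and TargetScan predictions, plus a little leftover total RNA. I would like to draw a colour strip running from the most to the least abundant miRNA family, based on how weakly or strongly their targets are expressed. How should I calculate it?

Colour only families with lowered targets, and make all others the same grey, labelled "no repression detected". Sequencing still leaves you comparing different genes within one sample. Low targets suggest an abundant miRNA, but high targets imply no detectable scarcity beyond that of average targets. High sets tend to carry long, GC-poor 3′UTRs, so the far end of your strip could simply display gene properties.

Keep reliably detected genes and families with more than 50 conserved targets among them. Compare each family's log TPM with that of all expressed predicted targets, using Wilcoxon and Welch tests, both one-sided for a decrease. Then rank families by targets below the background median divided by targets above. Colour those passing at least two measures, taking p < 0.1 and a comparably sized list of top ratios.

Treat the colours as tentative, and check them against random gene sets. Because sequencing has its own length and GC biases, spend the leftover RNA on miRNA RT-PCR, comparing low-target and high-target families separately with unshifted ones.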